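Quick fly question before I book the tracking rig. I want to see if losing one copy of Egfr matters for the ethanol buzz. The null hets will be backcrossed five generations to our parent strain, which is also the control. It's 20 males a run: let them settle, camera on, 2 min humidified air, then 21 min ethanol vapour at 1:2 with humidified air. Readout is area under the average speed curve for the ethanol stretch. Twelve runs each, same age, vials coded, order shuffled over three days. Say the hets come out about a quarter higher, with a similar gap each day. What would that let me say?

A gap that repeats over three days with coded, shuffled vials is unlikely to come from the rig. A wrong conclusion would have to arise from something that travels with the genotype or is hidden in the summed readout.

One candidate is that the heterozygotes simply walk faster, since raw area includes ordinary activity. Settled flies usually move much less than ethanol-stimulated ones, so an additive offset explaining a quarter of the area would be conspicuous in the two minutes of air. A general speed increase should also appear in the initial odour startle. Both are already filmed, and nothing given suggests either. The same traces will distinguish a higher hyperactive phase from later sedation.

The step the controls cannot see is the backcross. Five generations remove most unlinked donor background but retain a stretch around Egfr. A passenger there would have to produce a 25% shift from a single copy. That is possible, but less likely than an effect of the known null in a dose-sensitive signalling pathway.

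The result would therefore support saying that losing one copy of Egfr raises locomotor activity during ethanol exposure by about a quarter under these conditions. With similar air baselines and the gap lying in the sustained active phase, that is reasonably described as greater ethanol-induced hyperactivity. It would not identify the mechanism, such as neuronal sensitivity versus ethanol handling, and a second allele or rescue would later strengthen the gene assignment. The rig can be booked as planned.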